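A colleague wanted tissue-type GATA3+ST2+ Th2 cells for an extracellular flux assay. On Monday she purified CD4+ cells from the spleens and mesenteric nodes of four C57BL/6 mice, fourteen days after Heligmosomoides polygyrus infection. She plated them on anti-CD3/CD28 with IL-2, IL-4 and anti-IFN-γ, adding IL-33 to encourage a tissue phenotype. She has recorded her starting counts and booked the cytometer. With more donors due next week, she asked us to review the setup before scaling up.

Adding IL-33 to standard Th2 polarization is the customary choice, but anti-CD3/CD28 suppresses the very population she wants. Her wells may fill with GATA3+ cells while yielding a lower percentage and fewer ST2+ cells than antibody-free wells would. IL-33 offsets this only slightly, and the mechanism is unknown. The infection has already supplied the priming.

Next week she should put total CD4+ cells into uncoated 12-well plates, using 1.2 mL of complete RPMI at 0.5 million cells/mL. The only additions needed are human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL. She can drop IL-4 and anti-IFN-γ, and should not swap in worm antigen, which also yields ST2-negative cells.

On day five, she should compare absolute GATA3+ST2+FOXP3− counts against IL-2-only and anti-CD3/CD28 wells and confirm amphiregulin secretion. If numbers are short, IL-25 plus TSLP at 25 ng/mL each raises yield, although either alone does not and those cells are less well characterized. She must enrich before measuring flux, because the culture will still be mixed.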